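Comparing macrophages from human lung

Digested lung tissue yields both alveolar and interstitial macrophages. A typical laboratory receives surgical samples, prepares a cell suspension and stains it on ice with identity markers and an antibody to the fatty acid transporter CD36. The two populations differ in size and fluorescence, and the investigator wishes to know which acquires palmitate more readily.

Measure uptake itself at 37 °C. Incubate one million cells for 20 minutes in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice in cold BSA-containing buffer, add viability and identity stains, and acquire at once. Subtract each population's autofluorescence and pair the results by donor.

Size and cold CD36 brightness can both pick the wrong population. Among naive mouse peritoneal macrophages, the smaller, dimmer MHCII+CD206+ cells take up more than F4/80-high residents. Trafficking is a plausible but unproven explanation, since 20 minutes of warmth increases surface CD36 on MHCII-high cells. To look for such a shift, calculate a background-corrected warm-to-cold staining ratio in each population. Values above one suggest underestimation on ice.

Better peritoneal predictors are intracellular CPT1A, Cd36 and Pparg transcripts, and mitochondrial potential considered alongside mass. Collect these too, but retest their value in lung. Uptake alone establishes neither oxidation nor dependence on CD36.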